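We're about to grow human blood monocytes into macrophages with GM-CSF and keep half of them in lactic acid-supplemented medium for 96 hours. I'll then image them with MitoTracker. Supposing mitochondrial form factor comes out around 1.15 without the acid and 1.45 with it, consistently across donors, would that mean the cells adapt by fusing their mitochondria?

It would mean that their mitochondria became less circular. Your controls would be close to 1, the value that perimeter²/(4π × area) takes for a circle. From that starting point, a budding mitochondrion or an unresolved clump can score as high as a short tubule, so you could be seeing fragmentation and calling it fusion.

Use the 96-hour images to compare object length and area between the groups. Then ask a colleague who doesn't know the conditions to view the objects with high scores. Smooth tubules that exceed control length argue for elongation. Small dumbbells or buds amid smaller pieces argue for fission. Also adjust the threshold, as clumps that divide may be optically merged, though slender bud necks divide too.

Should that be inconclusive, try live time-lapse imaging or electron microscopy at 96 hours. Keep the time matched, because early fragmentation could give way to later elongation.

Write "reduced circularity" for the score, and add a direction only where size and appearance agree.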